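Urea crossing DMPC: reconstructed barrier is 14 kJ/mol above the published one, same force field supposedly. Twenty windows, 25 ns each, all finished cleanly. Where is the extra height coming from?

Most likely it comes from unconverged windows near the bilayer center. Urea drags water and headgroups inward, and those defects can take much longer than 25 ns to form or heal. Rebuild the profile from successive 5 ns blocks and inspect the central snapshots. If the barrier drifts, discard the early data and extend those windows toward 100 ns. Starting a second set from urea inserted at the center will expose memory of the pull.

Next is a mismatch hidden behind the force field name. Compare urea charges, water model, cutoffs, dispersion correction and temperature with the paper. Check your area per lipid too, which should be near 0.60 nm² at 303 K. DMPC melts around 297 K, and an overly ordered bilayer raises the barrier. Any such mismatch means correcting it and rerunning.

The third candidate is analysis, which is quickest to check. Confirm that both profiles are zeroed in bulk water, that yours reaches a plateau, and that the force constants and units match the runs. Fill any histogram gaps with extra windows.

Overlaying the curves helps separate these. A sudden step suggests a gap, a difference confined to the core suggests sampling or urea parameters, and a wider barrier suggests a thicker membrane. If everything checks out, ask the authors for their inputs, since their profile could be the unconverged one.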